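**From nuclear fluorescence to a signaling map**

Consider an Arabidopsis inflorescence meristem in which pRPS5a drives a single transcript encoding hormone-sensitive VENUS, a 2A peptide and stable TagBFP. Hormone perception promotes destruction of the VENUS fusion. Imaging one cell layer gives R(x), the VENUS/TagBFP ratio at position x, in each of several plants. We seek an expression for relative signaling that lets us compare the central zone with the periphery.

Equal production of two proteins does not guarantee a constant fluorescence ratio. With this promoter and pair, the ratio falls at the meristem center even when VENUS lacks a degron.

We therefore write R(x) = kB(x)f(x), where k is a scale factor, B is the hormone-independent spatial baseline, and f is the fraction of VENUS escaping hormone-driven degradation. Interpreting R alone mistakes a fall in B for a fall in f, exaggerating central signaling.

In a matched nondegradable line imaged identically, f = 1. Dividing each control meristem by its peripheral median removes k, and averaging aligned plants yields B(x).

It follows that R′ = R/B(x) is proportional to f. Signaling can be mapped as C − R′, with one constant C above all ratios.

For the regional comparison, let q be each plant's uncorrected center/periphery ratio. Then Q = mean q(sensor)/mean q(control) estimates f(center)/f(periphery). Greater central signaling requires Q convincingly below one, judged by bootstrapping plants from both lines.

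The derivation assumes a shared multiplicative B, which has not been validated. Seek independent support, for example from a FRET sensor of hormone concentration.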